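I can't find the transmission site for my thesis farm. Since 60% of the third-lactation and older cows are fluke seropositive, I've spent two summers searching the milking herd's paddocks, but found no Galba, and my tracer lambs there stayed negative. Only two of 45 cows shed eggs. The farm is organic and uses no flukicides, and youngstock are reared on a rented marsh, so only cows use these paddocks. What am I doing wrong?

You're probably searching the wrong land. My best bet is that they catch fluke as youngstock on the rented marsh and bring it home. With no flukicides, a few flukes can survive for two years or more, probably enough to keep many cows seropositive into third lactation and beyond. That would explain seropositive cows with few eggs, and your snail searches and tracers both suggest there is little or no transmission on the paddocks.

The quickest check is serology by age. Bleed 10 to 15 each of calves before the marsh (old enough to have lost colostral antibody), heifers just back, and first and second lactation cows, adding coproantigen or egg counts for current infection. Plot the numerical ELISA values against age, including your older cows. Levels that fall with age, with few eggs, suggest old infection. Consistently high levels in old cows, with strong coproantigen results, suggest reinfection. Check by retesting negative cows after a season on the paddocks.

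- If animals go out negative and return positive, with shedding highest in the youngest returners, the marsh is your source.
- If heifers return negative and only older cows are positive, check where those cohorts were reared and whether they had wetter years or were bought in. Also ask where dry cows go, especially if levels stay high with age, as a spell on the marsh or other rough ground could be topping them up.
- If cows seroconvert without leaving the home farm, look at tracks, ditches, leaking troughs and any fresh grass cut from wet land.

Get permission to survey the marsh now, so you don't lose another season. Search in late spring and again in late summer, concentrating on bare mud, hoofprints and freshwater ditch edges, and test the snails by dissection or PCR. If you can afford more tracers, graze them there for four to six weeks in autumn, then test for antibodies a month after removal and eggs at 12 weeks. Abattoir liver reports for any stock slaughtered straight off the marsh could give you evidence for free.

Your two summers still belong in the thesis, as they're the evidence that seropositive cows needn't be grazing infective pasture.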